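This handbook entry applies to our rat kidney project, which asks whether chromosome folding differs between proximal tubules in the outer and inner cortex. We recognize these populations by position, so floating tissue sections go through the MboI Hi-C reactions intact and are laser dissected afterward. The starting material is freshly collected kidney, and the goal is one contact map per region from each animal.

1. Fix small blocks in 1% paraformaldehyde at 17°C for 4 h, then add glycine. Fixation supplies the handling strength, but days in 4% block digestion.
2. **Section at 8–10 µm in ice-cold PBS.** This step matters most. Sturdier 50–100 µm slices are tempting, but MboI cuts poorly beyond about one nuclear diameter of tissue.
3. Take spare 10, 20 and 40 µm sections through steps 4–6 first, because the limit comes from mouse liver and may differ in kidney. Use MboI itself, since micrococcal nuclease also digests overly thick slices.
4. Lyse in buffer with 0.2% Tween-20 for 20 min on ice. Open the chromatin with 1.2% SDS for 1 h at 65°C, then protect the enzyme by quenching with 1% Triton X-100 for 15 min at 37°C.
5. Digest overnight and biotin-fill for 2 h, both at 37°C, then ligate for 8 h at 25°C. Long incubations improve joining.
6. Check the DNA on a gel. A shorter smear confirms cutting, and a restored high band confirms ligation.
7. Dissect at least 600 nuclear profiles per library, since each holds only about half a nucleus.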